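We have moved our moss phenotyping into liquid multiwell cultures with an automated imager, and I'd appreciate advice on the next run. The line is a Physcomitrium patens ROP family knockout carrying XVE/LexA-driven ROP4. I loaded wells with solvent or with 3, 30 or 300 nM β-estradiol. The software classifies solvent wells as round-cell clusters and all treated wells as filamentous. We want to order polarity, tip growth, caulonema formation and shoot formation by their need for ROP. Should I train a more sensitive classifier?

Images like these arise when the lowest treatment already exceeds the transitions of interest. XVE/LexA rescue in moss can run its whole course below 1 nM, with each doubling producing a different developmental state. No classifier can recover states that were never sampled, so change the doses first.

1. Assign replicate wells to 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM, matching solvent throughout. The crowded low end matters most. Its placement rests on a single construct, so recentre with twofold steps if your transitions lie elsewhere.

2. Preculture with enough estradiol to restore filaments, trying about 1 nM, since ROP-null tissue will not yield protoplasts. Regenerate protoplasts for two days before distributing them. Verify that solvent wells revert to the null form and that wild type is unaffected across the series.

3. At five days, measure cell shape, subapical cell length and caulonema frequency. Switch to ammonium-free medium at unchanged doses and count gametophores at four weeks. Liquid and agar thresholds can differ, so state which you used.

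4. Compare 5 nM with 1 µM before saying that the response has levelled off or that a trait cannot be rescued. Some lines need the higher dose for full induction. If it adds expression or rescue, titrate between 1 nM and 1 µM.

5. Calculate the fraction restored as transgene transcript abundance divided by the summed wild-type abundance of all ROPs. It may plateau well below one. Measure it in poorly growing wells too, because excess ROP also depolarizes cells.

6. Rank the processes by the lowest dose at which each appears in the images. RT-qPCR may be near its detection limit in visibly different wells, so avoid converting those doses into activity percentages.

7. Image partial knockouts alongside as a check on the order. Surplus caulonemata can signal incomplete rescue, so don't let the software score more as better.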